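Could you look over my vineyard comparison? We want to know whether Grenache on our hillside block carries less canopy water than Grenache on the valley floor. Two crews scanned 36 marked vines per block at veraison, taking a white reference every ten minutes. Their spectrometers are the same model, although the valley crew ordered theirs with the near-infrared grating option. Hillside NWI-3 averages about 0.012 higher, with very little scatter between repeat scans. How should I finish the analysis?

Bring both crews to the same vines before you test that difference. Each block has its own optics, so block and instrument are confounded.

The white reference cancels overall sensitivity, but it leaves stray light and residual dark signal. These plausibly matter at 970 nm, where silicon detectors are weak. Reading that band 2% too high raises NWI-3 by roughly 0.01, nearly your whole effect, and repeat scans would all share the error. There is too little evidence to predict its size or direction for your units.

1. Write down each unit's grating, mirrors and processing settings, and calculate NWI-3 = (R970 − R880)/(R970 + R880) identically for both.
2. Aim both at the same patch of canopy and trigger them together, using equal height, field of view and smoothing, and one panel. Include well-watered and stressed vines covering the range in your survey. This step matters most.
3. Take the valley unit as your standard. For each vine, find d = NWI(valley unit) − NWI(hillside unit), and graph it against the average of the two readings.
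4. If the graph is level, add the average d to every hillside survey value. If it tilts, convert those values with a slope and intercept from Deming regression, which allows for noise in both units.
5. Try the conversion on different vines, ideally on another day. The remaining differences should scatter around zero.
6. Recalculate the block difference, combining its sampling uncertainty with that of the conversion. Interpret it only if it exceeds the total.

If the units cannot be brought together, report that the index cannot distinguish block from instrument. Vines within one crew's session can still be compared, and leaf water potential, backed by stomatal conductance, can tell you which block is more stressed.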